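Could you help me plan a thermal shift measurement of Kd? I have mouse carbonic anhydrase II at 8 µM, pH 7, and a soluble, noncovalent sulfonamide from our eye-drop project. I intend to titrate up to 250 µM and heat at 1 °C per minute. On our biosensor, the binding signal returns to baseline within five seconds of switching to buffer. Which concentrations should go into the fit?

Use them all. Restricting a fit to the stoichiometric point is for extremely tight binders whose melting temperature stops rising at 1:1, possibly because they cannot dissociate fast enough during heating. Your compound leaves within seconds, so binding should keep pace with your ramp.

Measure active enzyme, include ligand-free wells, sample closely from 4 to 16 µM, and continue to 250 µM. Fix the unfolding enthalpy, heat capacity change and binding enthalpy, then fit the ordinary equilibrium model with ligand depletion. Expect stabilization to continue past one equivalent, and report Kd at a stated temperature.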